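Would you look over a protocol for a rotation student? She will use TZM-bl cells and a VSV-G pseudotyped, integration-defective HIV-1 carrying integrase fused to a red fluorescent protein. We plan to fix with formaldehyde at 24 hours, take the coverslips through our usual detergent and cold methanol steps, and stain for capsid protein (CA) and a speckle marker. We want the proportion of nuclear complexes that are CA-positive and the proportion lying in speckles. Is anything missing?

Nothing is missing. Methanol alone falls short in SupT1 and activated primary CD4+ T cells, where nuclear CA stains efficiently only if the cells also get the capsid-binding drug PF74 before fixation. Your student is using HeLa-derived TZM-bl cells, and in those, methanol after formaldehyde gives clear nuclear staining by itself. Adding the drug is unnecessary and could push complexes out of the speckles she wants to score.

She can work through it as follows.

1. Seed the cells on coverslips and infect as usual, leaving one coverslip uninfected to show antibody background.
2. At 24 hours, rinse with PBS and fix with 4% formaldehyde for 15 minutes.
3. Wash, then treat with 0.5% Triton X-100 for 10 minutes.
4. Cover the cells with ice-cold methanol for 10 minutes. This is the step that makes nuclear CA accessible in her protocol, so she must keep it even though the cells are already permeable.
5. Rehydrate in PBS and block. Apply the CA and speckle antibodies, then secondaries and a nuclear counterstain.
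6. Acquire stacks through whole nuclei, with the same settings throughout.
7. Outline the red integrase spots in three dimensions and retain those inside the nucleus.
8. Measure CA in each outline, subtract background, and express it relative to virions on the glass. Apply one positivity threshold to all images.
9. Outline speckles from their own channel and record which integrase spots fall within them.

Both proportions should use all nuclear integrase spots as the denominator. She should describe them as proportions of spots, because a single spot may contain more than one capsid.

Since the living cells never meet a capsid-binding drug, the same coverslips can answer both questions. Have her run the protocol as you wrote it.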